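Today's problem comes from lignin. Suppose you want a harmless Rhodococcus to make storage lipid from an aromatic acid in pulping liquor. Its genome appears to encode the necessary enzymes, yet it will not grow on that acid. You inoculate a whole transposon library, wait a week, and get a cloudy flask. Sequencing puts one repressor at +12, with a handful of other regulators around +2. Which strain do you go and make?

You make three, and here is why. That winner spent a week racing against cells that were standing still. It could have been crawling. Perhaps it has switched on side-chain removal while another repressor still holds down ring cleavage. Would your library reveal the benefit of losing both? It would not, because each cell has only one insertion.

So take the small scores seriously. Write down every regulator above 1 with a t-score above 4. Screen related aromatic acids, some used well and some poorly, plus glucose. Look for a candidate that jumps on a related acid and stays flat on glucose. Then look next door for catabolic genes that score negatively and could supply the other step.

Now delete the winner, that partner, and both together, all in the first round. Remember that the partner deletion may show no growth alone and still be needed.

Run replicated curves against the wild type on each acid, and measure what disappears from the liquor. This strategy rests on slender evidence and cannot replace missing enzymes. If a single grows as well as the double, use the single.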